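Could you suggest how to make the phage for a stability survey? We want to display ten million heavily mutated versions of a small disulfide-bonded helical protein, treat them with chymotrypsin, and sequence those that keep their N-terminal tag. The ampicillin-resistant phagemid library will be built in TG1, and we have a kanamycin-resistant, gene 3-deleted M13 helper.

Your survey deliberately includes badly behaved proteins, and packs their genes into infectious particles. Wherever producers can take up one another's particles, a burden that began in a few cells has a way of reaching many.

Here the burden would be misfolded variants, and the way in would be the F pili of TG1. That may be why adding helper phage to an F-positive library can give titers orders of magnitude below the parent's, although the mechanism is unproven. With so few particles, sequences could drop out by chance, and you might score them as protease-sensitive.

I would use TG1 for cloning, recovery and titering, and make the phage in F-negative cells. These cannot be infected with helper, so transform DH5alpha with helper DNA first and make it electrocompetent. Electroporate your purified plasmid pool, collecting at least 30 million transformants, and grow overnight at 32°C with 50 µg/mL ampicillin and 70 µg/mL kanamycin. Sequence the packaged pool as your untreated baseline. After protease selection, recover the survivors in TG1 and return their plasmids to the helper-carrying cells for any further round.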